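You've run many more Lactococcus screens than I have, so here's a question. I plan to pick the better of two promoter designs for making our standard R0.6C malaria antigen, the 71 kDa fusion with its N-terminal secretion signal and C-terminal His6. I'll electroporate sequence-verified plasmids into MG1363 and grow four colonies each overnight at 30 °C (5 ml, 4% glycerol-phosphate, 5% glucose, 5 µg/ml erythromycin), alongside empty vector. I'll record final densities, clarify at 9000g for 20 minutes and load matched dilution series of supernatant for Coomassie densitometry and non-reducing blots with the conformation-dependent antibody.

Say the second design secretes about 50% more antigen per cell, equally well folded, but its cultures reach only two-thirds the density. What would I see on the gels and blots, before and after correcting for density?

Let's start with what a lane measures. At equal supernatant volumes, the band reflects antigen secreted per cell multiplied by cells per millilitre. We set the first design to 1 × 1, and the second becomes 1.5 × 2/3, which is also 1.

Now suppose we picked the wrong promoter even though the empty vector was clean and the dilutions behaved. What could we have missed? One candidate is the density reading. If the second design grew well and then lysed, we would divide by too few cells and credit it with extra productivity. But losing a third of the culture should put a conspicuous ladder of cytoplasmic proteins into the normally sparse Lactococcus supernatant. The Coomassie gel would probably warn us, and in your scenario the gain per cell is real anyway.

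Could equal bands instead reflect poor detection? At a rough 5 to 20 mg per litre, 20 μl contains 100 to 400 ng, giving a modest Coomassie band that fades within a few dilutions. The blot should reach further, and the series will expose saturation. As long as we quantify where signal falls in proportion to loading, neither limit should mislead us.

So before correction, we expect essentially matching antigen bands at every dilution on both the gel and the non-reducing blot, with none in the empty vector. After dividing by final density, or loading equal cell equivalents, the second design is about 1.5 times as strong in both. The ratio of conformational antibody signal to Coomassie signal stays the same, as expected for equal folding. The second design wins per cell, but they tie on folded antigen per millilitre, so it would only improve production if it kept that advantage while recovering biomass under your fermentation conditions.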